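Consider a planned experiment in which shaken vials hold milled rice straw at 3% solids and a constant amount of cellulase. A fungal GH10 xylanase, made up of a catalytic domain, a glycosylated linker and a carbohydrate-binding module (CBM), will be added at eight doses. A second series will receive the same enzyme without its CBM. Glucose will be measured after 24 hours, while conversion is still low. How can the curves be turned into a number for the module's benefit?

Each curve arises because xylanase clears xylan that obstructs the cellulases. A more effective xylanase reaches a given glucose yield with fewer molecules, so define D as the molar dose needed for that yield.

Call the full-length enzyme F and the deletion L. The obvious measure is D(L)/D(F). But L still carries the linker, and any harm this does raises the numerator. To expose that term, introduce the bare domain B, and multiply and divide by its dose:

D(L)/D(F) = [D(B)/D(F)] × [D(L)/D(B)].

The first factor is the net benefit of adding linker and CBM together. The second is the apparent effect of the linker alone. The obvious measure therefore equals the net benefit only when the second factor is one.

For such an enzyme on rice straw, the second factor can be about four when the target is doubled glucose release, with F still the best of the three. The likelier reason is that the linker holds the enzyme on straw surfaces away from xylan, and the less likely one is that its bulk restricts access. The algebra is the same for both. Since laboratories obtain differing results, the factor has to be measured in your own system:

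1. Make F, L and B in the same host.
2. Measure melting temperatures and work well below the lowest, so that D does not reflect unfolding. If B melts lower, try ending it a few residues beyond its last helix, retaining them only if they restore stability.
3. Spread the eight doses from 0 to about 60 nmol per gram of glucan, with replicate straw vials for each protein.
4. Interpolate D at several yields and calculate both factors with uncertainties. On a shallow curve, a small yield error becomes a large dose error.

A linker may act differently with a CBM on its end, so neither truncation is assured of isolating the module. Use either control if D(L)/D(B) is one within error, and otherwise report both factors.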